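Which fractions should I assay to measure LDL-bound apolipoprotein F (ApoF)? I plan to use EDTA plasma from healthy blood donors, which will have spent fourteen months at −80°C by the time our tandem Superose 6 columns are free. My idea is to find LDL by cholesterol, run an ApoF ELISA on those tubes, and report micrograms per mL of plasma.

Assaying just the LDL tubes is the usual approach, but at fourteen months it will read low. In human plasma at −80°C, ApoF gradually leaves the LDL peak, and a new peak appears near 96 kDa. Bench experience puts the shortfall at about a fifth by six months, with little left after long storage.

If you can get fresh plasma, or plasma frozen for no more than two months, your plan works as written. Otherwise, load 250–500 µL of 0.45 µm-filtered plasma and collect 1 mL fractions. Find LDL by cholesterol and the 96 kDa region with size standards, then run the ELISA from before LDL until past albumin. Split the peaks at the valleys and total concentration times fraction volume within each.

Add the LDL and 96 kDa amounts and divide by the plasma volume loaded. The new peak likely comes from LDL, since the HDL-associated pool appears stable. The sum has not been shown to recover pre-storage values, so report it as estimated LDL-bound ApoF.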